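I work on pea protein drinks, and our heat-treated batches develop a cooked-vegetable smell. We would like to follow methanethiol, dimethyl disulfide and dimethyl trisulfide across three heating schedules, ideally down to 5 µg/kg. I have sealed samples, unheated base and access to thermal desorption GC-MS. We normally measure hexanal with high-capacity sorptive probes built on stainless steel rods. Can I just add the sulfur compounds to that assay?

Good hexanal performance says little about thiols. Probes built on steel can fail to show methanethiol whether or not they contain carbon, and may give misleadingly large polysulfide peaks.

Start instead with two conditioned devices in the same headspace: a thin-film SPME sheet and one PDMS stir bar with a glass jacket. Their area and capacity complement each other. Fix them above 3 g of drink and internal standard in a sealed 20 mL vial, extract without agitation at 40 °C for 150 minutes, and desorb them jointly, splitless, up to 240 °C.

Support comes chiefly from spiked fruit, and other laboratories' findings vary, so establish that it works in your drink. Add methanethiol on its own to unheated base at about 10 µg/kg. Check that you detect it and whether disulfide or trisulfide increases, which a mixed standard would obscure. Then compare extractions from 60 to 180 minutes, stopping when signals plateau or precision deteriorates.

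Calibrate in the base, including 5 µg/kg. The thiol may respond up to about a hundred times more weakly than the other two.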